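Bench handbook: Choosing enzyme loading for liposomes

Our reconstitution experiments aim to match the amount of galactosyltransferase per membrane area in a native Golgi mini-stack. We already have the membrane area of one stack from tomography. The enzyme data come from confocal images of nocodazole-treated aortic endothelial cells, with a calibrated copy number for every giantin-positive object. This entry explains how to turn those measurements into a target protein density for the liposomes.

1. Measure the long axis, L, of each giantin object after deconvolution, leaving touching pairs joined. Roughly half of endothelial objects may contain two stacks. Combining their mean copy number with the area of one stack would overload the liposomes by about 50%.
2. Obtain the single-stack length, l, from tomograms of identically treated cells, because it determines every assignment. Expect around 0.6 μm.
3. Score each object as n = max(1, round(L/l)) stacks. Watershed splitting is an unreliable substitute because pairs can survive it.
4. Within each cell, divide summed enzyme copies by summed n over the same objects. This is the essential step, since it puts copies and area on the same single-stack basis.
5. Divide that value by the membrane area of one stack to obtain the target density.
6. Before committing protein, record the dimer fraction, look for pairs in the tomograms, and check that dimers are about twice as bright as singles. Reports of pairing are inconsistent, and the calculation assumes equal content per stack. If brightness does not double, review the assignments and report the classes separately.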